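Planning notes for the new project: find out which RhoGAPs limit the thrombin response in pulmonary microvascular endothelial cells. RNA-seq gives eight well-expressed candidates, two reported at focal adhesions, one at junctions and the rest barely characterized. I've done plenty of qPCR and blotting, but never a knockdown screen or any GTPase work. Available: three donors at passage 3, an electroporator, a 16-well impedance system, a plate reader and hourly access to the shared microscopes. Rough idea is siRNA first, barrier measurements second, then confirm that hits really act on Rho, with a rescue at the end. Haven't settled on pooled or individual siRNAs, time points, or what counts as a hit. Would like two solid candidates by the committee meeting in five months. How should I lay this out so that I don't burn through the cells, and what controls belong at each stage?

Screen all eight with pooled siRNAs in one donor, then spend individual siRNAs and the other donors on the best three.

1. Weeks 1 to 3 are for banking. Expand each donor once, freeze small vials, and run experiments at passages 5 to 6. Ask whether the shared microscopes include TIRF, and if so order the active Rho sensor dT-2xrGBD.
2. In weeks 4 to 6, optimize electroporation, aiming for at least 70% knockdown by qPCR at 48 hours. If it kills too many cells, RNAiMAX with 10 to 25 nM siRNA is the economical alternative. Also titrate thrombin from 0.1 to 1 U/mL for a half-maximal response, leaving room to see worsening.
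3. Weeks 7 to 11 cover the screen. Each run takes four candidates, nontargeting siRNA and RhoA siRNA in duplicate, plus two vehicle and two mock-transfected wells. Three repeats means six runs, at roughly a million cells each before electroporation losses. Seed at confluence, stimulate at 72 hours, and record for three hours, around 4 kHz if selectable.
4. A hit is a deeper drop or slower recovery, with area under the normalized curve more than two control standard deviations away and the same direction in all three repeats. Score baseline resistance separately, and count poor knockdown as untested.
5. Weeks 12 to 16 go to validation, requiring two individual siRNAs to reproduce the effect across donors. RhoA G-LISA at 0, 2, 10 and 30 minutes should catch prolonged global activation, provided you lyse cold and snap-freeze immediately. Don't drop a hit because it's flat, since an endothelial GAP can restrain Rho at the basal membrane without changing the total. For focal adhesion hits especially, image the sensor by TIRF for 3 minutes before thrombin and 12 after, normalizing each cell to its baseline, with vehicle and membrane marker controls. Pilot this first, as knockdown effects may be small. Phospho-MLC and VE-cadherin staining may also show a local effect, and 10 µM Y-27632 will test ROCK dependence.
6. Weeks 17 to 21 are for rescue, comparing low-level lentiviral expression of siRNA-resistant wild type, a GAP-dead arginine mutant and empty vector. Order constructs by week 12.

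If single knockdowns do little, pair the two focal adhesion GAPs to test redundancy. If time runs short, two validated hits with Rho data will do for the committee, with rescue under way.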